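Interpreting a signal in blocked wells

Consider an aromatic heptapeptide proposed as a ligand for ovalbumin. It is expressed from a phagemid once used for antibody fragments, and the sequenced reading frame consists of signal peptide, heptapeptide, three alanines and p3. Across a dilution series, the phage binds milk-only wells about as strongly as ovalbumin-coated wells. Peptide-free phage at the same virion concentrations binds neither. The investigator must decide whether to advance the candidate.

The usual approach is to call such a clone nonspecific, and its flaw is that it attributes the behavior of a whole fusion to the peptide. That matters when a hydrophobic peptide sits on an antibody vector's long tagged linker. The combination can bind blocked wells while control phage stays clean, so the peptide deserves a retest on a minimal spacer.

Here, however, only three alanines separate the peptide from p3. There is no long linker to remove, and the ordinary reading stands: this candidate shows no useful selectivity under the assay conditions.

The investigator should therefore set it aside in favor of candidates that distinguish target from blocker. If the source of the signal matters, the phage can be titrated on bare plastic, on milk and on an unrelated blocker, with peptide-free phage alongside. Binding confined to milk suggests recognition of a milk component and justifies repeating the target assay with another blocker. Binding on every surface suggests general stickiness, which is a sound reason to drop the peptide.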